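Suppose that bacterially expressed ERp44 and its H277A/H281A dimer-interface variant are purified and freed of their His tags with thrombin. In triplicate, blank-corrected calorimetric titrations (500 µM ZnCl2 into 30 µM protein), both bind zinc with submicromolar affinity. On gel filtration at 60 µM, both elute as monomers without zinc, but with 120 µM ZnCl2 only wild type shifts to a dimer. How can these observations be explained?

We have two events to separate here, binding zinc and pairing up, and the variant loses only the second. Could the two alanines simply have misfolded it? We would need damage severe enough to abolish dimerisation while sparing both submicromolar binding and normal monomer elution. A broadly misfolded protein would tend to aggregate, elute early or lose its tight site, so global damage is unlikely, although a small local change remains possible.

Next we can walk through what the proteins have touched. A His tag binds zinc and can bridge molecules, but thrombin has removed it. Any leftover tag, cleavage stub or trace nickel should be common to both preparations, and would have to be abundant and confined to wild type to shift its peak. Residual thrombin would be far too scarce to compete for the zinc. ZnCl2 contributes dilution heat, which the blanks address, while buffer complexation and proton release affect the apparent binding parameters without creating a tight site.

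Then we have the column, which dilutes the protein and separates it from free zinc unless the running buffer contains some. Could that hide a variant dimer? We load two zinc ions per protein, far above the dissociation constant, and the wild-type dimer survives the same journey. A weak variant dimer might fall apart, but that would still mean the mutations had substantially weakened the interface.

So we can best explain the results with two kinds of zinc site. Each monomer has a high-affinity site that does not require His277 or His281, which accounts for the calorimetry. Those histidines support additional zinc binding at the interface, most likely by coordinating a zinc that bridges two zinc-loaded monomers. The variant keeps its internal site but loses the bridge, so it binds zinc tightly and stays monomeric.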